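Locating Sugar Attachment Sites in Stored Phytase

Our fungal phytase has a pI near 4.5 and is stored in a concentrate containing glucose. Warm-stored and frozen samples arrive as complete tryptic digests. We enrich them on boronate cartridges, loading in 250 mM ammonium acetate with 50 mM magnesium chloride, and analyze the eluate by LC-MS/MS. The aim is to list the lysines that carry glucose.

These samples are peptides, and each will be identified by its mass and fragments. Salt is a concern when an intact acidic protein is loaded and everything retained is counted as glycated by UV. There, nonspecific binding inflates the result, and one omits magnesium and lowers ammonium acetate against an unstressed control. Here there is no intact protein, and retention is never taken as proof of glycation, so follow the standard procedure.

1. Make sure the digest is free of glucose, which would compete for the ligand.
2. Equilibrate and load in the usual buffer at about pH 8.5, because alkaline conditions favor diol binding.
3. Wash with the same buffer to remove most ordinary peptides. Any that linger are distinguished by mass.
4. Elute with 100 mM acetic acid, which reverses the binding.
5. Desalt on C18 to keep magnesium salts out of the ion source.
6. Search for +162.05 Da on lysine, allowing missed cleavages because glycation hinders trypsin.
7. List confidently localized sites for both samples, so that readers can see which were present before warm storage.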